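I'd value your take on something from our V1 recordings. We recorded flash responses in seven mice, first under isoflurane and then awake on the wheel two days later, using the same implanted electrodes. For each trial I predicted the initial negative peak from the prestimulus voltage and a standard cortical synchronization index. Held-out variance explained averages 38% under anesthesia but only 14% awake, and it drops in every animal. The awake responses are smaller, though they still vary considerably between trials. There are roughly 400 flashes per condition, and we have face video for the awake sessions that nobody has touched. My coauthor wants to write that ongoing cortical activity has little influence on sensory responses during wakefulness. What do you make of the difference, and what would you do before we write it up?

The drop looks convincing, but it shows that those two features predict less in awake mice, which is much narrower than your coauthor's claim. My best bet is that they suit anesthesia. Under isoflurane, large slow fluctuations or burst suppression dominate, and voltage and the standard index, usually 1 to 5 Hz over 1 to 50 Hz power, describe those well. Awake activity varies with arousal and movement up to about 20 Hz, so that narrow band can understate its predictability. Smaller responses may also leave more of the variance to background LFP, and pupil size, eyelid closure and gaze change the light reaching the retina.

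I'd first retune the numerator band for each mouse and condition. Try a few lower limits from 1 Hz and upper limits from 5 to at least 40 Hz, choose by cross-validation within the training trials, and score both indices on held-out trials. How much this helps in V1 is uncertain, and it may close only part of the gap.

Also run the identical analysis at flash-free times. The variance of these sham amplitudes estimates how much of your variability is background, and their predictability shows how much comes from the LFP simply continuing on its course. That could account for a good part of the 38%, especially if you subtract the same baseline that you use as a predictor. Use a fixed window around each condition's mean peak, and check that no filtering smears the response backward.

Next, give both conditions a richer model, such as ridge regression on log band powers and the last 200 ms of waveform, leaving other channels for last since they may add little. Keep it to a few dozen predictors for 400 trials, and cross-validate in contiguous blocks. If awake prediction catches up, the original features were the limitation.

Then run the video through Facemap, drop blink trials, and extract prestimulus pupil size and facial motion, adding wheel speed if you have it. Compare LFP, behavior and combined models. Refitting on stationary trials is a quick check on whether pooling running and rest hides a relationship.

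Report paired results for all seven mice, with prediction error in microvolts alongside variance explained and the band used, and mention that anesthesia always came first. For now I'd write, "Prestimulus voltage and a standard synchronization index predicted less response variance during wakefulness than under isoflurane (14% versus 38%)." Even if the richer models add nothing, I'd keep the claim to what these recordings can predict.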